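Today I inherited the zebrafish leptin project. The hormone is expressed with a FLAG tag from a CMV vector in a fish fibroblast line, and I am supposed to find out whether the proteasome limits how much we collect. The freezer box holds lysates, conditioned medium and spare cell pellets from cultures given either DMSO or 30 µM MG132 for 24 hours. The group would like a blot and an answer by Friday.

Each band reflects synthesis balanced against degradation and secretion, and MG132 can change synthesis too. CMV does not guarantee a steady transcript. After this long, heavy exposure, I could find less mRNA and severalfold less leptin in both fractions. That reversal is thinly documented, so I will check the spare pellets by RT-qPCR, using DNase, controls without reverse transcriptase and verified reference genes. If 2^(−ΔΔCt) falls along with the protein, I cannot judge degradation. I will then need a short chase under milder treatment that raises polyubiquitin but preserves mRNA and viability.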